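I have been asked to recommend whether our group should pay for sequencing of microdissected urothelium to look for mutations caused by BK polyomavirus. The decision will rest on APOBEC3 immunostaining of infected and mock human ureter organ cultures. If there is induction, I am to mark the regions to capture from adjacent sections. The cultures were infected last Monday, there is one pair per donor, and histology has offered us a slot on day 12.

Both the spending decision and the capture map depend on whether the tissue has responded by the time I fix it. On day 12 I might see convincing viral staining, find no APOBEC3 and wrongly cancel the project. Quiescent urothelium can carry abundant large T antigen and VP1 at two weeks with hardly any APOBEC3, because that signal comes with the later phase of lysis and extrusion.

So I will rebook for about day 21 and fix each mock alongside its partner. Shedding is no reason to hurry, since plenty of infected cells will remain and the places where they leave are the places I need.

When the blocks come back, I will first look for inclusions, dissolving nuclei and VP1-positive cells lifting out of otherwise preserved epithelium. The response is patchy, so I will survey multiple depths and save the intervening sections for capture. I will co-stain a viral protein with an APOBEC3A/B/G antibody, repeat with an APOBEC3A-specific antibody, and run a known positive. Broad staining alone would only hint at APOBEC3B.

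My map needs separate outlines for infected cells, their antigen-negative neighbours and remote epithelium, each scored against mock. Capturing only virus-positive cells would leave most of the APOBEC3-positive cells on the slide.

I will support a sequencing pilot if the foci show clear induction. I will advise against it on staining grounds only if late foci are negative while the control works. Viral protein with neither extrusion nor APOBEC3 means deferring the decision and culturing the next donor longer, as long as mocks hold up. Wholesale destruction means shortening the culture. Three weeks is a thinly supported starting point, so the morphology has to confirm it.

My recommendation must also say that staining does not establish mutagenesis, and that neighbours without viral antigen could still contain virus.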